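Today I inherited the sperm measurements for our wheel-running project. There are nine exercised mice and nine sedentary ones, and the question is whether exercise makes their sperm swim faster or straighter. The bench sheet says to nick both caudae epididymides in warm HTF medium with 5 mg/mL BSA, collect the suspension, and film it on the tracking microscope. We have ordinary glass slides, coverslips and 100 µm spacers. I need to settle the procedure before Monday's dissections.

Is there any reason to distrust these slides? There would be if the samples were ejaculates or uterine flushes. Most of those sperm can end up pinned to glass by their heads despite albumin, with their beating tails making them look like slow swimmers. For that material I would need a nonadhesive surface checked on fresh ejaculated cells.

Mine come straight from the cauda, however, without contact with the accessory gland fluids that probably cause the stickiness. BSA normally keeps the great majority of epididymal sperm free, and it is already in the medium. I'll use the glass as it is and follow the routine procedure.

1. I'll equilibrate the medium and bring the stage, slides and tips to 37°C. A colleague can code the animals so that I work blind, with the two groups interleaved.
2. I'll give each pair of caudae ten minutes for swim-out, then remove the tissue.
3. Using wide-bore tips, I'll dilute each suspension in the same medium to a similar concentration, low enough that tracks rarely collide.
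4. I'll load a 100 µm chamber, let any drift settle, and film at the same time after dissection for every mouse.
5. I'll collect at least 200 motile tracks per male across several fields, holding frame rate, clip length and detection thresholds constant.
6. During normal playback checks, I'll remove debris, merged tracks and the occasional stuck cell under one rule for both groups.
7. I'll export percent motility, straight-line velocity (VSL) and curvilinear velocity (VCL), and calculate linearity as VSL/VCL for each track.
8. I'll reduce each outcome to one value per mouse and compare the groups with Welch's t-test, giving the difference and its confidence interval.

My sample size is nine per group, however many cells I film. If the runners' sperm have higher velocities, I can report that they swim faster under these conditions.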